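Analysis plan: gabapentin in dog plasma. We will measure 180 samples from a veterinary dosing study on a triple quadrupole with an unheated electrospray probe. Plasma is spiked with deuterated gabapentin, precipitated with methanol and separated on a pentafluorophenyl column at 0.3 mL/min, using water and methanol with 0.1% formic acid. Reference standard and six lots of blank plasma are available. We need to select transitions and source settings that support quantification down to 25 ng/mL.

The precursor will be [M+H]⁺, and the source will be tuned on it in the ordinary way.

That choice needs more thought when a small polar amine enters an unheated probe in acetonitrile-rich eluent. Under those conditions, more nebulizing gas or faster LC flow can move most of the signal into the acetonitrile adduct, 41 m/z units higher, so the protonated molecule fades even as total signal grows. Here, both extraction and separation use methanol. There is no acetonitrile to form that adduct, so no work to evaluate it is scheduled.

1. Inject a standard through the column at 0.3 mL/min. Confirm the ion at m/z 172.1 and check that the peak is retained well beyond the void.
2. Collect product ion spectra and optimize collision energies. Select a strong fragment that is free of interference in blank plasma as the quantifier, and a second as the qualifier. Set up the corresponding transition for the deuterated standard.
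3. Adjust nebulizing gas, drying gas and desolvation temperature for the best reproducible signal-to-noise ratio in spiked plasma extract. Then lock the settings.
4. Prepare plasma calibrators from 25 ng/mL to above the highest expected concentration. Fit the ratio of analyte area to internal standard area against concentration.
5. Assess selectivity and matrix factors in all six plasma lots, and check carryover with a blank after the top calibrator.
6. Analyze replicate controls across the range. At 25 ng/mL, require accuracy within ±20% and a CV of at most 20%, since signal-to-noise alone does not establish a quantification limit.
7. Run the study samples with calibrators, blanks and controls in every batch.

If the lowest control fails, we will examine extraction recovery, ion suppression and injection volume, and repeat the validation after any change.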